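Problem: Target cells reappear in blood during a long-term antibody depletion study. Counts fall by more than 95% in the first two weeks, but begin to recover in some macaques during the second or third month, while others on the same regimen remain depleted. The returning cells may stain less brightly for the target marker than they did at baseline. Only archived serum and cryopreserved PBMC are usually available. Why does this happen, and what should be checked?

The likeliest cause is an anti-drug antibody response that clears or neutralizes the depleting antibody. That fits both the timing and the variation between animals. Start by measuring drug in archived sera spanning the rebound, with animals that stayed depleted as comparators, because that separates loss of exposure from cells surviving despite it.

The possibilities, in order, are these:

1. Anti-drug antibodies have developed. Expect drug levels to fall just before cells return. Test against each animal's pre-dose serum, using acid dissociation because residual drug can hide a response. A low positive alone doesn't establish the cause, since an AAV-delivered mouse/rhesus chimera can keep depleting through a small, transient response. If titers rise as drug collapses, more drug rarely helps for long, so consider a more fully rhesus antibody or early immunosuppression in the next cohort.
2. Exposure has fallen for another reason, such as faster clearance, weight gain or declining expression if the antibody is vector-delivered. Drug is low, but anti-drug antibodies are absent. Check dosing records and raise the dose or shorten the interval.
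3. Drug is masking or stripping the marker on surviving cells. This is the first explanation to test for dim staining, and it can coexist with either cause above. Stain PBMC with a noncompeting clone and an independent lineage marker, such as CD19 or intracellular CD79a for a CD20 target. Preincubating baseline cells with drug will show whether your usual clone is blocked. If the drug carries a tag, staining for it will reveal coated survivors.
4. A population with little target is being spared or replenished. Drug remains active, and cells stay dim with a noncompeting clone. Add maturation markers and measure target transcript in sorted cells, since low transcript favors reduced expression over stripping. True escape calls for a second target.

If drug levels look adequate, incubate rebound serum with baseline PBMC and measure binding or killing against the same drug concentration in pre-dose serum. Poor activity suggests neutralization that the concentration assay missed.

Thaw and stain baseline and rebound cells together with a viability dye, since freezing can itself dim markers. If results remain unclear, request fresh blood and a lymph node biopsy to look for incomplete tissue depletion.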